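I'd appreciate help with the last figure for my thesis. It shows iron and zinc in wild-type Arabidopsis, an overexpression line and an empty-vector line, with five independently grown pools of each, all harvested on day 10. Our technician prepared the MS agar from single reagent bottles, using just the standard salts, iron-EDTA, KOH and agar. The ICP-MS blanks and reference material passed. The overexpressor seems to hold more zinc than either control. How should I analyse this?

Most people would start with a one-way ANOVA for each metal, and that is right here. Extra growth comparisons become necessary when a purchased MS blend might carry citrate, which can depress iron and separate genotypes in zinc. Your technician built the medium from single reagents that include no citrate, so that explanation is excluded. Use pools as replicates, inspect the residuals, and follow with Tukey comparisons. If the overexpressor exceeds both controls, report higher zinc at day 10 on standard MS, with confidence intervals.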